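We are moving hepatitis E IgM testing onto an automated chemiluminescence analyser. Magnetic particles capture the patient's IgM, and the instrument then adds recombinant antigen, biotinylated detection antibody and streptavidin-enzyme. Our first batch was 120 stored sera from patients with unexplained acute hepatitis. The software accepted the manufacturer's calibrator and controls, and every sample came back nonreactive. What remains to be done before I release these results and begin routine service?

You still need to see this system detect real hepatitis E IgM. Some capture assays use biotinylated IgM for their controls and cutoff calibrator. That material produces light without antigen or detection antibody, so the software could approve a run that misses every infected patient. How many products are built this way is unknown, so check yours.

1. Hold all 120 results as unverified, and calculate no positivity rate from them. A failed assay returns zero in any population.

2. Ask the manufacturer what the controls and calibrator contain. If the instrument permits, run them with and without antigen and detection antibody. Light that persists shows that they bypass those reagents.

3. Screen this lot, and each later one, with 8 to 10 known sera ranging from negative through weak to strong, ideally beside a working lot. Twofold dilution endpoints will expose subtler differences. A sensitivity estimate needs a larger panel.

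4. Repeat your batch with a negative serum and an independently confirmed hepatitis E IgM serum that is weakly but consistently reactive. Include both in every run thereafter. This is the essential safeguard: whenever the known positive is nonreactive, reject the run, whatever the software says. If you cannot obtain such serum, use another validated assay or a reference laboratory.

5. Plot that serum's light units and signal-to-cutoff ratio by run and lot. Set limits at the mean plus or minus three standard deviations of repeated good runs.

6. If a lot fails and its packs can be separated, substitute reagents from a working lot one at a time to see which restores the signal. Report no patient results from these mixtures. Tell the manufacturer, retest affected samples, and revalidate after any component change.

These checks will not catch samples drawn before IgM appears, and they do not rule out cross-reactions.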